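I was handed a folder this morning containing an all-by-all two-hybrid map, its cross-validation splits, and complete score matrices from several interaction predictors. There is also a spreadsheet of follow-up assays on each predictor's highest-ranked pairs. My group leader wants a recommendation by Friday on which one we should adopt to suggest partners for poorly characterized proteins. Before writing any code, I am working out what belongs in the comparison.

Normally I would sort all the scores and report precision in the top K, but that gives full credit for pairing a protein with itself. Homodimers are far commoner among self-pairs than interactions are among other pairs, so my winner might offer hardly any partners. The follow-up spreadsheet won't protect me, since those homodimers really bind. Nor will counting distinct proteins, since a list of self-pairs looks wonderfully diverse.

So my first table will give each model's self-pair count among top predictions, held-out hits and confirmations.

Next I'll drop self-pairs from both candidates and held-out positives, exclude training pairs, refill each top K, and recalculate precision and precision-recall area. My recommendation rests on that, with a degree-product baseline to check for mere hub picking. Self-pairs get their own contest against random and degree-based ordering.

I'll also split the assay counts by pair type, with confidence intervals. If a model had few nonself pairs tested, I'll call it unvalidated for our purpose. I can't guess how much the standings will move until I rerun them.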